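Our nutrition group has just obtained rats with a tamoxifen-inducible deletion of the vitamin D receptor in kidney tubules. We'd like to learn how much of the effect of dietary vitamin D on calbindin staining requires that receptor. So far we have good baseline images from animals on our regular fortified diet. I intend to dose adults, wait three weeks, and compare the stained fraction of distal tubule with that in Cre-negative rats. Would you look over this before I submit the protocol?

The change that matters most is to delete the receptor while calbindin is low and supply vitamin D afterwards. Your regular diet has already induced the protein. Expression that predates deletion can remain for weeks, and you would read it as receptor independence. A longer gap after tamoxifen cannot be trusted to remove it.

1. Run a pilot in controls to show that withdrawal lowers renal calbindin and repletion restores it. If it doesn't move both ways, this design won't answer your question. The approach has only narrow support, from vitamin A in mice, so take your timings from this pilot.
2. Rear both genotypes on vitamin D-free food under lighting without UVB. Plan to begin with the dams, since body stores can frustrate a late start. Agree on health monitoring and mineral support with your veterinarian, and track serum calcium, which can itself affect calbindin.
3. Once staining is low, give both genotypes the tamoxifen regimen validated for your line. Continue depletion until the receptor is gone.
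4. Put half of each genotype on an otherwise identical diet containing vitamin D. This gives you back a strong control signal. Keep the other half depleted.
5. Collect all kidneys at the same age, including some from continuously supplemented controls. Identify distal tubules with an independent marker, and record strongly and weakly positive fractions separately.
6. Make sure that depleted rats remained low and repleted controls caught up with the supplemented ones. If not, revise the length of those phases.

Subtract the depleted value from the repleted value to get each genotype's induction. The receptor-dependent fraction is 1 − (knockout induction / control induction). Should knockouts still respond, look for undeleted tubule cells before proposing another pathway.

Your original schedule can run alongside as a maintenance comparison, because keeping calbindin expressed may differ from turning it on.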